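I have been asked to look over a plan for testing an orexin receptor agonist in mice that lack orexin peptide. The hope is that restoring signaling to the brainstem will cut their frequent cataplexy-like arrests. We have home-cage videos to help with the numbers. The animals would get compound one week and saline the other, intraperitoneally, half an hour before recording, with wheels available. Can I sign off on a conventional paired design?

A fall in event counts can only be seen if the control sessions contain enough events. So my first question is whether anything in our control treatment is likely to empty those sessions.

The case I know to watch for is a narcoleptic mouse with a cannula in the pons, infused with vehicle shortly before recording. Arrests can all but disappear in that preparation, and I would want vehicle counts from implanted animals before agreeing to a cohort size.

Here the brainstem appears only in the hypothesis. We are injecting into the peritoneal cavity, with no cannula or brain infusion, and saline given that way leaves enough arrests to reveal suppression. I have no surgical loss to allow for.

That leaves the routine work. I will choose the smallest reduction worth detecting, do the paired power calculation, randomize which treatment comes first, and keep the recording hour fixed. The scorer will get coded videos, and each mouse will be compared with its own saline night. I am signing off on the design.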